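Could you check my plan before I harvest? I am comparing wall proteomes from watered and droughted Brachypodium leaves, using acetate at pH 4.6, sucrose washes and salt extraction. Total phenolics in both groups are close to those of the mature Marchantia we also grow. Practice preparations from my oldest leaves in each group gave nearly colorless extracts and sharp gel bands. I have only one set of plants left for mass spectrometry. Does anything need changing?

Keep your protocol as it is. The comparison with Marchantia deserves a moment, because mature thalli can turn nearly black during acidic wall purification, even with dithiothreitol (DTT). That tissue needs 10 mM tris(2-carboxyethyl)phosphine (TCEP) together with 20 mM DTT and polyvinylpolypyrrolidone before grinding, since gel filtration cannot clear the extract later.

However, matching phenolic totals do not imply matching behavior. The liverwort's trouble probably comes from phenolics held in its walls and plentiful oxidizing enzymes. Your oldest leaves from both treatments already give almost colorless extracts with sharp bands, so you have no reason to add TCEP.

Homogenize cold in your usual buffer with protease inhibitors, and purify the walls through the sucrose series. Wash them thoroughly on mesh, grind them in liquid nitrogen and freeze-dry them. Extract twice with 0.2 M calcium chloride and twice with 2 M lithium chloride, then pool and desalt. Handle watered and droughted samples side by side, and run your normal gel before submitting them.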